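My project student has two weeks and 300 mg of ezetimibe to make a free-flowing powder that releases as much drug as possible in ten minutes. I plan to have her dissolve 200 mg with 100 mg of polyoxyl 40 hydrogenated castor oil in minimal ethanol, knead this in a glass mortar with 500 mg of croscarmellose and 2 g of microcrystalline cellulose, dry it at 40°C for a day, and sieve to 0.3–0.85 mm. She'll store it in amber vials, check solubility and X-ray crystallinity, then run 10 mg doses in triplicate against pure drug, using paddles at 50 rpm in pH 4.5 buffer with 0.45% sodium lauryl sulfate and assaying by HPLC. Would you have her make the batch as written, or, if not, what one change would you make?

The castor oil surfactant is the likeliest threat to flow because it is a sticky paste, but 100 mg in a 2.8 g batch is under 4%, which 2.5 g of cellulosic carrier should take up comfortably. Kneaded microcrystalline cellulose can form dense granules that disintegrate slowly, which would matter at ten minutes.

Is this recipe protected against that? Ethanol generally gives weaker granules than water, and croscarmellose makes up about 18% of the batch, so on paper release looks quick. That forecast assumes, without testing it, that drug dried onto cellulose escapes as readily as drug dried onto the disintegrant.

Nothing in the quantities warns otherwise, and it is only experimental evidence, so far sparse, that shows the assumption can fail. Ezetimibe dried with abundant cellulose can release only about half as much in ten minutes as the same composition with the cellulose added last. Solubility can be equally high and crystallinity low, so her planned screens would not flag it. The reason is unsettled, and some laboratories find the opposite with other drugs, which makes a direct check worthwhile.

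She should therefore change the order of addition. She should knead the 200 mg of drug and 100 mg of surfactant, in ethanol, with the 500 mg of croscarmellose alone, dry and sieve it, and then blend in the 2 g of cellulose. To check the ranking, she can make a quarter-scale batch by the original method from 50 mg of spare drug and compare ten-minute release in triplicate. That leaves 30 mg for pure drug controls and 20 mg for characterisation.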